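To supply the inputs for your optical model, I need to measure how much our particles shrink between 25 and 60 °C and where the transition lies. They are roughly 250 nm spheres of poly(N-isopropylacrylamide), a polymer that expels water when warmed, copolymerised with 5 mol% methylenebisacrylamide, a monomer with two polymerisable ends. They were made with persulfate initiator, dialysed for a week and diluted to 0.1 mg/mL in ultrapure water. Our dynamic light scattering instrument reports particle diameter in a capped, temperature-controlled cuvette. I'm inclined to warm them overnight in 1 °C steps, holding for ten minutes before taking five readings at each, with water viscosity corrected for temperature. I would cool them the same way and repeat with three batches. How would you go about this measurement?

The main thing that could disguise shrinkage is aggregation, because this polymer becomes sticky above about 32 °C and light scattering strongly favours large objects. Your persulfate initiator, however, leaves charged sulfate groups on the particles. These crowd together as the surface contracts, and ultrapure water after a week of dialysis contains very little salt to screen their repulsion. The collapsed spheres should therefore stay apart.

A falling diameter could also come from particles disintegrating or shedding chains. Here the methylenebisacrylamide ties the chains into a covalent network, and 5 mol% is ample to preserve each sphere through swelling and collapse. Those links will not hydrolyse appreciably overnight at 60 °C in near-neutral water, and your cooling curve would reveal any irreversible change.

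Collapsed particles scatter more strongly, so multiple scattering might make them look too small, while repulsion between neighbours could alter their diffusion. At 0.1 mg/mL, though, even spheres that are 90% water occupy only about 0.1% of the volume. That puts them roughly two micrometres apart in a nearly clear suspension, so both effects should be slight. Water's viscosity falls from about 0.89 to 0.47 mPa·s over your range, which would mimic almost a halving of diameter, but you already correct for that.

Finally, a lag could displace the apparent transition. Gel swelling time scales with the square of size, so spheres this small respond in well under a second. The cuvette is the slower part, and ten minutes is generous for a one-degree step. Comparing heating with cooling will expose any remaining lag, and one-degree spacing should resolve a transition that spans several degrees at this level of crosslinking.

I would run the measurement exactly as you propose. I am confident that it will give you a reliable hydrodynamic diameter curve, most likely with its steepest fall in the low to middle thirties, and your three batches will show how much the shrinkage and transition temperature vary between preparations.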